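Seeing macrophages adrift in a stained section of embryonic mouse brain, one might conclude that they float in its cavities. In life, most cling to the cavity walls. With no tissue around them, they come loose during preparation, possibly in rinses or transfers, and surface counts read low. Whenever a procedure can dislodge its subject, absence may be misread as biology.

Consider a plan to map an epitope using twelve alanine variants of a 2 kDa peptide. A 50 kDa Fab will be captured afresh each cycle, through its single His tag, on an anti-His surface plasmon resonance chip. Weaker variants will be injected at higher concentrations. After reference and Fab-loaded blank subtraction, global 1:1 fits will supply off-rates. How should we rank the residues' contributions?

The Fab, like the macrophage, has only a modest hold on its surface. The counterpart of tissue handling appears to be antigen binding, which can be accompanied by extra Fab release, particularly at high concentrations. Blanks never meet antigen and leave this uncorrected. A 1% loss of Fab erases about 25% of the peptide's maximum response, and a model that must decay to zero should return too large a kd. Variants injected at the highest doses could therefore make their residues seem unduly important.

Tissue can be protected in agarose, but the Fab must meet its antigen, so the first remedy is analytical. Examine each series for downturns or subzero tails that increase with dose, and exclude reference binding. Where they occur, fit association alone, stopping at the plateau. Fit dissociation to R = A × exp(−kd × t) + offset, leaving the offset free. Because this correction is approximate, rank only those differences that survive shifting the windows and omitting the top concentration.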